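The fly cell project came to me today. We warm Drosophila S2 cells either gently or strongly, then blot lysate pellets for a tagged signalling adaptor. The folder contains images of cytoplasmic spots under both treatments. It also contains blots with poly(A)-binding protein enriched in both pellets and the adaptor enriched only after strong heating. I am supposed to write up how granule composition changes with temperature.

The images describe intact cells, whereas the blots describe whatever endured detergent and dilution. If gentle warming recruits the adaptor loosely, I could lose it in the tube and mistake that for a change in composition. The marker band proves only that the marker held on.

So I need to secure the contacts before opening the cells. Straight after warming, half of each suspension will receive 1% formaldehyde, sit on ice for one hour, and be quenched with 0.1 M glycine and washed. The remainder stays native. Unwarmed cells go through both routes too. Then I can fractionate as before, heat in sample buffer at 95°C for 20 minutes, and compare pellet-to-supernatant ratios with the matching unwarmed control.

If fixation alone reveals enrichment, I will describe a probably fragile association. These conditions come from yeast and have little validation even there, so I will count spots in parallel and probe a soluble glycolytic enzyme. Should that enzyme sediment, I will shorten fixation and check lysis. The write-up can wait until then.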